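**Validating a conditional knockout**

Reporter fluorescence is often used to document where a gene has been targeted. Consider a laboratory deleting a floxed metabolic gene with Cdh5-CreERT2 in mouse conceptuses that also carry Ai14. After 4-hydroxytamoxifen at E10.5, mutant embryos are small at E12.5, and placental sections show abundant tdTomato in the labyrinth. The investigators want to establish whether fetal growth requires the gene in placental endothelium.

The essential control is to examine trophoblast, because this driver acts on both sides of the exchange barrier. Besides endothelium and its blood progeny, it labels sinusoidal giant cells and the first syncytiotrophoblast layer, SynT-I. The intervening SynT-II remains unlabeled. Poor growth could therefore reflect gene loss in cells that take up nutrients from maternal blood.

Begin by staining for MCT1, which identifies SynT-I, together with MCT4, which identifies SynT-II. Resolve them by confocal microscopy, and locate endothelium with CD34 on adjacent sections. Using MCT4 as the only trophoblast marker gives false reassurance, since it tests precisely the layer that is spared. For each syncytium, divide the reporter-positive, marker-positive length by the total marker-positive length. This must be measured locally, as the extent of trophoblast labeling is poorly established.

Next, test for loss of the target itself in endothelium and trophoblast, using a validated antibody or a probe against the deleted exon. Ai14 recombines readily and cannot prove deletion elsewhere. Unless trophoblast retains the gene, the phenotype cannot be assigned to endothelium alone.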